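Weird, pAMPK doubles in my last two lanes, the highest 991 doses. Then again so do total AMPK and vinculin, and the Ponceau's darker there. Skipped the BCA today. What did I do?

You almost certainly loaded about twice as much protein in those two lanes. Ponceau, vinculin and total AMPK all rose together, so the pAMPK doubling is explained by loading. Most likely those lysates were more concentrated, from more cells, better scraping or less leftover PBS, and without the BCA nothing caught it. A pipetting difference at the gel is the other possibility.

For today's blot, divide pAMPK by total AMPK in each lane, using an unsaturated exposure. If both doubled, the ratio is flat. That's fine for a first look, but I'd rerun it for a figure:

1. Run the BCA on the leftover lysates. If those two read about double, you have your answer, and if they match the rest, it was the loading volume. If everything is already in Laemmli with DTT or mercaptoethanol, a standard BCA won't work, so use an assay compatible with both detergent and reducing agent.
2. If you can't assay them, quantify the whole-lane Ponceau signal and scale the volumes to match. That should mean about half as much for those two.
3. Load 15 to 20 µg per lane, topped up to equal volumes with 1× sample buffer. Warm, mix and spin the tubes first, so that any condensation or precipitated SDS goes back in.
4. Probe for pACC Ser79 and total ACC as well. ACC runs at about 265 kDa, vinculin at about 120 and AMPKα at 62, so you can cut one membrane into three strips. A gradient gel and a longer wet transfer help with ACC.

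A flat pAMPK ratio doesn't mean the 991 failed. It activates AMPK allosterically as well as protecting Thr172 from dephosphorylation, so activity can climb with little change in pAMPK. If pACC rises with dose, the experiment worked. If it's already strong in the vehicle lane, harvest faster next time, with one quick cold rinse and lysis on the plate, because slow handling activates AMPK by itself.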